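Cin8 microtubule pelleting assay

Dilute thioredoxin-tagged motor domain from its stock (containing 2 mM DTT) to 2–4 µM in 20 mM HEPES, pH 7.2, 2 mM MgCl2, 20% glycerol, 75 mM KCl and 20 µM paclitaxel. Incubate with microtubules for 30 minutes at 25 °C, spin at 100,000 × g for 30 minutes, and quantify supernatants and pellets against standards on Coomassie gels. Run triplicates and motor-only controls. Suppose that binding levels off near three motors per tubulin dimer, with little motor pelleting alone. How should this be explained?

Cin8 binds beyond the single canonical site per dimer, most plausibly through motors associating with bound motors or occupying additional lattice sites. Pelleting cannot distinguish these arrangements.

Could the buffer or stray disulfides simply be clumping the protein? Such clumps should also sediment in the motor-only tubes and would tend to keep accumulating as motor is added, whereas little pellets alone and binding levels off. Glycerol generally stabilises proteins, HEPES with 75 mM KCl is mild, and 30 minutes at pH 7.2 with carried-over DTT allows little oxidation. Subtract the small background and report saturable, microtubule-dependent binding of about three motors per dimer under these conditions.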